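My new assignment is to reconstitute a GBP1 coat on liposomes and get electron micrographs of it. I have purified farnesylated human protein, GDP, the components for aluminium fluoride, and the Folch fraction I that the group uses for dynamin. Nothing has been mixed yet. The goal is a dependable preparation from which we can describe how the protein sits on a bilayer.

Most people would mix the protein with the Folch on the shelf, activate it, and take a heavy pellet as success. But activated GBP1 can hide its farnesyl groups in its own polymers, which sediment without any membrane. On Folch, I should expect mainly these free discs and stacks. Raising the charge with 10% phosphatidylserine or PI(4,5)P2 is unlikely to change that.

My most important decision is therefore the lipid. I will order brain polar lipid extract and keep Folch plus 25% cholesterol as the alternative. Reports are mixed, so I will compare both with our plain Folch.

I will incubate 10 µM protein with 0.5 mg/ml of 100 nm liposomes in magnesium buffer, adding 200 µM GDP, 300 µM AlCl3 and 10 mM NaF for 10–15 minutes at room temperature. Then I will dilute tenfold and stain, with a lipid-free reaction for reference. I will claim a coat only if a fringe roughly 28 nm thick follows the vesicles and activation also raises FRET between labelled protein and labelled lipid.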